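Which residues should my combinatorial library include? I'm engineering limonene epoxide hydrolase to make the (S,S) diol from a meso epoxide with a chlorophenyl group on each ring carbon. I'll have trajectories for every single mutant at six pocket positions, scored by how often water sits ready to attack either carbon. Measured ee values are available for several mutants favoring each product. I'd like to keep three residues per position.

The usual choice is the top scorers, but such near-attack counts can eliminate useful residues. With your enzyme and the closely related cis-stilbene oxide, they miscall the enantiomer roughly half the time, and further sampling doesn't help. Score your measured mutants first, requiring that both preferences are recovered and that the calls beat always guessing the majority.

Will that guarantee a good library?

No. It only tests whether counting deserves trust on your epoxide, where the failure isn't established. If it passes, trim by score. If it fails, assay the single mutants and choose residues by ee.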